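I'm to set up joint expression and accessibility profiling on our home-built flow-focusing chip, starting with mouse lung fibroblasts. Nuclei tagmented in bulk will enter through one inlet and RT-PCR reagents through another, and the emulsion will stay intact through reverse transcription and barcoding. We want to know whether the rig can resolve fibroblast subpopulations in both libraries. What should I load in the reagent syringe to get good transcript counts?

The chip is different, but both libraries still share one reaction. For mouse fibroblasts on another platform, 4 mM MgCl₂ gives more RNA than 2 mM and a lower ATAC fraction of reads in peaks (FRiP). Prolonging reverse transcription has that effect too. I should expect the same if I chase transcripts alone.

I'll load the syringe to give, after the streams merge, 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM Tn5-adapter-complementary oligo with a blocked 3′ end. Reverse transcription gets 90 minutes at 42°C. On that other platform, these additions recover nearly all the lost FRiP and leave RNA yield intact.

Why does FRiP fall? The likeliest account is that magnesium revives residual Tn5 while loose adapters prime stray products. Mispriming without fresh cutting remains possible. The recipe works under either account, so my mix stays the same.

Transfer to our chip does need checking. I'll split one preparation into duplicate runs at 2 mM, 4 mM and 4 mM plus additives, comparing UMIs and unfiltered FRiP at matched depth on common peaks. I'll cut magnesium if a drop survives the additives, and otherwise keep the full mix.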